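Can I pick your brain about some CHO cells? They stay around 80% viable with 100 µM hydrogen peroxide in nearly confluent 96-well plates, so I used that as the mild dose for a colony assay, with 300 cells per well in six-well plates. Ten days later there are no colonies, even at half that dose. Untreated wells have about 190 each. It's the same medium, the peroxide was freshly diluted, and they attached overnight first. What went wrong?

Most likely, the dose per cell was far too high. Cells consume peroxide, so a confluent well clears it quickly, whereas 300 cells in a larger volume stay exposed much longer. Short-term viability also counts cells that will never divide again. Your controls show that plating was fine.

1. I'd treat nearly confluent cells as before, then wash, trypsinise, count and replate at 300 and 3,000 per well. Try 0, 25, 50, 100 and 200 µM, keeping the volume per cell constant.
2. If you need to treat after sparse seeding, try 0, 1, 2.5, 5, 10 and 25 µM for one hour, then change the medium.

Choose your mild dose from these colony counts, aiming for 70 to 80% of control. Keep the medium's pyruvate content constant, because it scavenges peroxide.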